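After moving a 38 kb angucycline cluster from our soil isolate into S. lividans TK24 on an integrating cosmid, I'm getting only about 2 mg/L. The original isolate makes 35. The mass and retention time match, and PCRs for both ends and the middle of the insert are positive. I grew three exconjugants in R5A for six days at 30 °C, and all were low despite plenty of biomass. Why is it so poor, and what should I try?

My best bet is weak transcription of the cluster in TK24. Compare ketosynthase and activator transcripts with the isolate by RT-qPCR around days 2 and 4. If they're low, express the cluster's activator from ermE* on a compatible integrating vector, or delete its repressor if there is one.

If transcription looks fine, suspect precursor supply or competition from actinorhodin, and move the cosmid into S. coelicolor M1152 or S. albus J1074.

The insert could also lack an exporter or tailoring gene, so check the isolate's flanking sequence, look for intermediates by LC-MS, and add back anything missing.

First, though, try the isolate's own production medium, sample through day 10, and extract mycelium and broth separately, since angucyclines often stay with the cells.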